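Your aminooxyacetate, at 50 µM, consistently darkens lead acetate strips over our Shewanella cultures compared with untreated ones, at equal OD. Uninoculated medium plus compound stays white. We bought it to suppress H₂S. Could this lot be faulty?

A faulty lot is unlikely. Your white blank shows that the compound isn't releasing sulfide by itself, and 50 µM can raise H₂S in Shewanella, even in LB. Aminooxyacetate inhibits many pyridoxal phosphate (PLP) enzymes, and strips show production minus consumption.

These are the explanations I'd consider, likeliest first:

1. It is blocking sulfide consumption. Apparent homologs of its usual target, cystathionine β-synthase, are often the cysteine synthases CysK and CysM, PLP enzymes that combine sulfide with O-acetylserine. Inhibit them while cysteine breakdown continues, and more H₂S escapes. Try 0, 50, 250 and 1,000 µM, tracking growth. Higher doses may also inhibit production.
2. Shewanella respires thiosulfate and sulfite when oxygen runs low, and the compound may shift metabolism that way. Omit these if present, and compare well-shaken with static cultures.
3. Treated cultures reach the same OD later, giving strips longer to darken. Expose fresh strips for the same hour or two at matched OD.

CysK is the probable target, though unproven. If so, a cysK deletion should release more H₂S and respond little to the compound, and complementation should reverse both. Without mutants, give washed cells either 1 mM cysteine or thiosulfate plus lactate, with and without inhibitor, and see which reproduces the increase. To check the lot, compare a fresh, neutralized stock with one from another lot.

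For suppression, try 1 to 7.5 mM propargylglycine if cysteine is the source, since it inhibits the γ-lyase MdeA, the main aerobic producer in S. oneidensis. If it is respiratory, use good aeration or, in S. oneidensis, a psrA sirA deletion strain.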